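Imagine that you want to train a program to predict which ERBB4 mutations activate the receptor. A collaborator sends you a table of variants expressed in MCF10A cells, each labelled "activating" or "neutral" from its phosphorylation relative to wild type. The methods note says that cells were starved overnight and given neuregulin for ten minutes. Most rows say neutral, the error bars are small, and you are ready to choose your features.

Each row arises from someone pulsing briefly starved cells with ligand and capturing one moment on a blot. At that moment, an activating variant can look just like wild type. Train on these labels and your program learns the assay's blind spot.

So keep the reproducible positives, change "neutral" to "undetermined", and request new measurements under the conditions of a growth test. Your collaborator should hold early-passage cells for eight days without EGF, keeping 10% serum and the other supplements, both with and without continuous neuregulin-1β at 50 ng/mL. Then divide each variant's phospho/total ERBB4 ratio by wild type's in the same medium. A repeatable increase, ideally with increased growth, is your positive label.

What earns a negative label? A known activator such as S303F must have separated in that experiment, and the candidate should also be negative in a second model, such as IL3-deprived Ba/F3 cells. Eight days is a thinly supported choice, so check it with that control. Then you can start training.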